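A hasty reader of an air pollution model might take a good fit as proof of its garbage-burning estimate. Yet omitting a minor source, gas combustion, can inflate that estimate while hardly affecting the fit, probably because shared chemical markers must be assigned somewhere.

Brain perfusion imaging has a similar weakness. Magnetically labelled blood water reaches the cerebrospinal fluid, but a model declaring that fluid silent credits its signal to grey matter, exaggerating blood flow. In both cases, an excluded contribution reappears inside another estimate.

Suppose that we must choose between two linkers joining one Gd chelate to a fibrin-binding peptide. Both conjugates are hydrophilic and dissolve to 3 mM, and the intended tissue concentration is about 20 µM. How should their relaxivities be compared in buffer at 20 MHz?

A straight line allows no contribution that appears only at higher concentrations. Even short peptide chelates can have one, probably from self-association, doubling r1 between 0.02 and 2 mM. Like the gas or the fluid, it would be credited elsewhere, here to the isolated molecule, and the stickier conjugate could win undeservedly.

Since its mathematical form is unknown, measure it instead of adding a term. Take eight concentrations of each conjugate from 0.02 to 2.5 mM Gd, replicating blanks and dilute samples. Compute each tube's r1 as excess rate divided by concentration. Quote single relaxivities only if these are constant; otherwise report both curves and choose using the values near 20 µM.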